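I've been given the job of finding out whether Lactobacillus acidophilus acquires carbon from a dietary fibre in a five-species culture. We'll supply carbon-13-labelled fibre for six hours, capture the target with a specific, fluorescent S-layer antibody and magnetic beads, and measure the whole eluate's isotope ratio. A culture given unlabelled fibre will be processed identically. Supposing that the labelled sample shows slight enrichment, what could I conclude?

Most people would ask about carbon from the beads and antibody, but the unlabelled control contains that too. I'm more concerned about inferring incorporation from a bulk reading, which adds adjacent material to the thing being studied. There is an optical counterpart: a tension probe makes a cell's edge look taut, probably because the image slice catches neighbouring membrane rising off the glass.

Here a few heavily labelled fibre degraders attached to unlabelled lactobacilli could supply all the enrichment. I might report feeding that never occurred, so a slight rise would be inconclusive.

Other species can stick to this target and be captured however specific the antibody, apparently by surface proteins. I'll split the sample after antibody and bead binding, wash off any serum, and put one portion in 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. That can remove attached bacteria without sacrificing fluorescence or capture. I'll argue for incorporation only if enrichment persists in the treated eluate, with plating and sequencing showing the target alone and microscopy showing no leftover fibre.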